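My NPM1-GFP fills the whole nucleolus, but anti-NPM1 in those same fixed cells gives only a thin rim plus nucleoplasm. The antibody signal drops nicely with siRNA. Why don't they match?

The likeliest explanation is that the antibody can't reach the interior of the nucleolus. NPM1 is extremely concentrated there, and formaldehyde crosslinks it into a dense mesh. Antibody binds the first epitopes it meets and gets little further, giving a rim, while GFP needs no access. The siRNA result shows that the antibody is specific, but not that it detects every pool. NPM1 does occupy the outer, granular component, but that makes up most of the nucleolar volume, so your GFP pattern is probably closer to the truth.

The quickest check is to stain the NPM1-GFP cells with anti-GFP in a far-red channel. If that also gives a rim around a filled green nucleolus, you have shown an access problem, since both signals report the same molecule.

To improve staining, try 2% PFA for 10 minutes followed by 0.5% Triton for 15 minutes, alongside a coverslip fixed in methanol at -20°C for 10 minutes. Incubate the primary overnight at 4°C and include a higher concentration, since such an abundant antigen can soak up dilute antibody at the surface. If the rim persists, try citrate retrieval at pH 6 and 95°C for 10 minutes, or a brief, titrated proteinase K digestion after fixation. Heat destroys GFP fluorescence and methanol can weaken it, so use DAPI-poor regions or phase contrast to find the nucleoli.

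If anti-GFP fills the nucleolus, your NPM1 epitope is more likely masked by oligomerization or binding partners, and an antibody against the other end of the protein is the best next step. Overexpression could also exaggerate the GFP pattern, so compare your dimmest cells with the brightest, and check that untransfected neighbors show the same antibody rim.

Until this is resolved, avoid using the antibody to measure nucleolar to nucleoplasmic ratios. Anything that loosens the nucleolus could increase staining without adding protein.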